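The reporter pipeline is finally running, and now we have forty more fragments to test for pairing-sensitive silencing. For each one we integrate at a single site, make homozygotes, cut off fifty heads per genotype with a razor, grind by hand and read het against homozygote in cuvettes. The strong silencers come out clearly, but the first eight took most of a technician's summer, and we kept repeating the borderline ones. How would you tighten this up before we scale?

I'd judge every line against empty vector at the same site, move the extractions to a bead mill and plate reader, and fix the replication in advance. Mini-white alone can far more than double in homozygotes at some sites, so your borderline lines may be clear silencers against that baseline.

- Photograph hets and homozygotes under fixed lighting and score by eye first. Obvious silencers need only one confirming run, but don't discard lines that darken.
- Replace the razor by freezing flies in liquid nitrogen, vortexing, and separating the heads on chilled sieves.
- Start with ten heads in 200 microliters of acidified ethanol, or 30 to 50 for pale genotypes, and express pigment per head. Bead-beat, spin, and read equal volumes of clear supernatant at 480 nm, checking linearity with a dilution series.
- Use four pools per genotype from separate vials. Several small pools reveal the vial variation that one pool of fifty hides.
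- Keep sex, age, crowding and temperature constant, since all affect pigment.
- Run batches of about ten fragments, each with empty vector hets and homozygotes, a strong silencer and white-eyed heads for background.

Divide each line's het/homozygote ratio by the empty vector's, carrying through the error from all four measurements, and set the calls beforehand. For example, call it pairing-sensitive silencing if the confidence interval lies above 1, and otherwise not detected at this site. Repeat only when controls fail. Keep the absolute values too, as very pale eyes make ratios unreliable.

Pilot this on empty vector plus a strong, a borderline and a negative line from your first eight. Their scatter will tell you whether four pools is enough. Heads can wait in the dark at minus 80°C, so collection needn't dictate assay days.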